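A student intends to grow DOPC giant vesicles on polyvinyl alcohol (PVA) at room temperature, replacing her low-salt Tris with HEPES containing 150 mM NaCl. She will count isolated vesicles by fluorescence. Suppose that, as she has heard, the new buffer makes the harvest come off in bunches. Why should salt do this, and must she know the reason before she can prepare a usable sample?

The difference begins during growth. In low-salt Tris, DOPC rounds into separate spheres that a tap will set loose. Adding 150 mM NaCl makes it grow as tightly packed domes that remain joined to the PVA, and in her HEPES buffer a tap will bring these away as dense clusters.

Salt is the cause of the altered growth, but how it acts is unsettled. The clusters may arise because the domes are too crowded to leave one at a time, or because salt makes neighboring membranes adhere. Neither explanation is proven.

She does not need to choose between them, because gentle pipetting releases single vesicles from a lightly loaded film in this buffer. She should distribute 5 µl of labeled DOPC at 1 mg/ml uniformly across a 22 mm circle, vacuum dry it for two hours or more, and allow about an hour of swelling under 1 ml of buffer. Sonication adds membrane defects, so she should omit it along with the tap, and collect her vesicles by gently pipetting 200 µl up and down just over the surface.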